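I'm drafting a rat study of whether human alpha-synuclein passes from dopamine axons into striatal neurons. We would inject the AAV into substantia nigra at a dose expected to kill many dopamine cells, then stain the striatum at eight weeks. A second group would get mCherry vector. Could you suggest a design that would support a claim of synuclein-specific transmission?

Test mCherry under the same degeneration. In the mouse lateral perforant pathway, destruction by AAV-delivered P301L tau makes a co-injected reporter appear in target neurons, while reporter alone stays confined even at a higher dose. That is not established for rat nigra, but you cannot assume it is exempt.

Compare mCherry plus synuclein vector with mCherry plus a harmless vector, matching reporter dose, total particles, capsid, promoter and timing. Measure dopamine cell and terminal loss too. If striatal neurons contain mCherry, do not count their synuclein-positive neighbors, or those cells themselves, as specific transmission.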